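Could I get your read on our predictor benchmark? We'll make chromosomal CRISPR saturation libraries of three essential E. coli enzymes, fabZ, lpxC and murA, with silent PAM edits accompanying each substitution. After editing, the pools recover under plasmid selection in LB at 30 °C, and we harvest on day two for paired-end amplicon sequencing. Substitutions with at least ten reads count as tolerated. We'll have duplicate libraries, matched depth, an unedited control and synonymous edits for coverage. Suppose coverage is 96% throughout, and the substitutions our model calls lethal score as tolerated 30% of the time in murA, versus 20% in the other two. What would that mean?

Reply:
Your ten-point gap could mean that the predictor overstates constraint in MurA, but that depends on lethal edits dropping below ten reads equally well in all three genes. Chance is an unlikely explanation: with hundreds or thousands of predicted lethals per gene and agreeing duplicates, sampling error is a point or two. Unequal library construction is also unpersuasive at 96% coverage throughout. Miscalled bases should be minor, because requiring the accompanying PAM edit filters most of them and your unedited control measures the background.

What concerns me is how far a lethal variant must fall. MurA has roughly 8,000 possible substitutions, so a few million edited reads would give each several hundred. Ten reads is then only a few percent of an ordinary variant's abundance, and a cell that stopped immediately would need its neighbours to double five or six times before it disappeared. A recovering culture that grows a hundred- to a thousandfold gives you only seven to ten doublings, however long it sits afterwards.

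Lethally edited cells also do not stop immediately. They inherit working enzyme, may still carry an unedited chromosome, and can divide a few times before either runs out. Their DNA can amplify after growth ends. Two extra divisions mean four times the reads, enough to carry many variants over your cutoff. That delay has no reason to be equal across these enzymes, since LpxC is actively degraded by FtsH and the three differ in spare capacity and in how depleted cells die. Synonymous edits show that editing worked, but cannot show where dead variants end up.

I would read 30% versus 20% as a difference in persistence to day two, with no conclusion yet about predictor accuracy. I am confident of that ambiguity, though MurA may truly be more tolerant. Before building the libraries, add internal stop codons to each gene, and plan a second harvest after about ten further generations, scoring depletion against each gene's own stops.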